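How can careful observation find variety that isn't there? Virus sequenced from an artificial mosquito bloodmeal can carry rare changes in its RNA, probably caused by oxidation in the blood. The software accepts damaged bases as mutations, so the viral population looks more diverse than it is.

Wildlife surveyors meet a similar difficulty. Occasionally an old dropping is judged fresh, or a distant call is placed inside a plot. If any sign proves presence, empty plots acquire residents. In both cases, a small error has many opportunities to be recorded as a discovery.

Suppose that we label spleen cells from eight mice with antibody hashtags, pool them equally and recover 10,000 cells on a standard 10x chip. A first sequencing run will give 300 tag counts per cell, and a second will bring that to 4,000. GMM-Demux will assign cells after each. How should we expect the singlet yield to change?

Each singlet resembles an empty plot searched for seven kinds of sign, since any foreign tag scored positive makes it a doublet. Such errors reduce the yield. One might expect depth to suppress them, but with lipid tags, GMM-Demux and HTODemux can mislabel more singlets once depth passes an optimum, probably because slight contamination starts to look real. The evidence is thin and antibody tags may differ, so a falling yield is a suspicion to test.

Before ordering the second run, calculate the visible doublets expected from loading: 0.8% per 1,000 cells gives 8%, and seven-eighths of that is 7%. About 100 counts per cell usually suffice unless the library is noisy. If you do go deeper, downsample the reads and see whether doublet calls climb past 7% with depth. Prefer CellBouncer's demux_tags or deMULTIplex2, and confirm that the replacement neither finds too few doublets nor leaves many cells unassigned.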